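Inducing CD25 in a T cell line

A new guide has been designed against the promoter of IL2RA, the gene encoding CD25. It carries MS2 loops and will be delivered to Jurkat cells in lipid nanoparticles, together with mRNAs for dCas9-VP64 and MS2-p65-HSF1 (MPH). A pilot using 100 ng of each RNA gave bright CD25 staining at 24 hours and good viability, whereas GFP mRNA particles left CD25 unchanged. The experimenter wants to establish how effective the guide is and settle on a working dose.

The pilot is inconclusive about the guide. MPH has no DNA-binding domain, yet in excess it can activate a promoter without a targeting guide. GFP particles contain no MPH and cannot expose this background, and good viability does not exclude it. The amount of MPH must therefore be settled first.

Begin with dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. For a total mass T, the amounts are 0.443T, 0.0035T and 0.554T, and a sensible first dose for 100,000 cells is 80 ng, 0.6 ng and 100 ng. Notice how little MPH this is. Even a fifth of the pilot amount would be about 30 times higher.

Next, package each RNA in its own particles. Fix dCas9-VP64 at 80 ng and guide at 100 ng, and add MPH at 100, 25, 6, 1.5, 0.6, 0.1 and 0 ng. Diluting the original mixture would merely preserve its proportions.

At every MPH dose, run the targeting guide beside a scrambled guide that also bears MS2 loops. Include untreated cells and, if available, a validated IL2RA guide. Then calculate:

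Specific activation = % positive with targeting guide − % positive with scrambled guide.

Select the lowest MPH dose that brings this difference close to its maximum while scrambled wells stay near untreated levels. A genuine response may involve only a minority of the cells.

Finally, co-encapsulate the three RNAs at the selected ratio and titrate the total dose, again with matched scrambled particles. Should background rise, lower MPH first, and test MPH alone to locate the cause.

The starting ratio has narrow support, having been optimised on one NF-κB-responsive reporter with potent SM-102/β-sitosterol particles. Repeat the titration for any new promoter, cell type or formulation. The numbers do not apply to plasmid or viral expression, or to activators lacking a separate MPH component.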